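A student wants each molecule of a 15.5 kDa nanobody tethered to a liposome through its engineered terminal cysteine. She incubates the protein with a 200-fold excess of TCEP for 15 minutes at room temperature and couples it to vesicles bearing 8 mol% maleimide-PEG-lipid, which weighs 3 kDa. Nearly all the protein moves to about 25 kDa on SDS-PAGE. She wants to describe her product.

**How many lipids does each protein carry?** Dividing the added mass by the lipid mass gives (25 − 15.5) / 3, or about three. Confirming this requires mass spectrometry.

**How can that happen with one engineered cysteine?** Burial does not reliably shield the native disulfide from TCEP. Opening it leaves three thiols for the crowded maleimides to capture, so complete coupling can conceal the wrong product.

**What should she change?** She should reduce for 5 minutes (or 15 on ice), desalt promptly and halve the maleimide-lipid, keeping total PEG constant. This favors efficient single attachment, visible near 18.5 kDa.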